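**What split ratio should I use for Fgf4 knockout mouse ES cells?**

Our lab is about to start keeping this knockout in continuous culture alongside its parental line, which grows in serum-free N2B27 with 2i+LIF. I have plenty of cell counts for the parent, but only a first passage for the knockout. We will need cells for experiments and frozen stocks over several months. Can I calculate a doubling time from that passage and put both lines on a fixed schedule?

**Best answer**

A doubling time from one early passage could greatly overstate what you get later. Fgf4 knockouts can lose much of their proliferation rate when kept long term in serum-free 2i+LIF. Having a MEK inhibitor in the medium does not guarantee that the two genotypes behave alike.

Change the knockout's medium now. Add 10% fetal bovine serum to your normal 2i+LIF (1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF) and plate on fibronectin. Your parent needs no change for routine upkeep. Serum brings its own signals, so switch to serum-free medium a day or more ahead of each experiment, and consider treating the parental control identically.

Then let ongoing counts set the ratio. If you recover five times what you plated, split no more thinly than 1:5 at that interval.

The evidence amounts to one lab's observation in one parental background. Check your own cells by summing log2(harvested/seeded) across passages and plotting it against time. If the curve flattens, try parallel cultures with and without serum.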